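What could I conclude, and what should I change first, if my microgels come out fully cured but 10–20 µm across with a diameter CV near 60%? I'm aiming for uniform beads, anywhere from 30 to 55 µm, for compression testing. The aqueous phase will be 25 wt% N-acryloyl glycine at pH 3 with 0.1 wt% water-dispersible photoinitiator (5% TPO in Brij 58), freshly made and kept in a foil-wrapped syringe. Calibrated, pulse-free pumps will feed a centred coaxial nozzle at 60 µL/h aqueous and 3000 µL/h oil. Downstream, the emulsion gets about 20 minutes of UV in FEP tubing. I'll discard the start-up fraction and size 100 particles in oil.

Small, widely varying beads would naturally suggest too much oil shear, making a lower oil flow the obvious response. Several things could give the same particles, though. Pump pulsation, an off-centre nozzle and start-up transients are already covered, and fresh, foil-wrapped feed makes premature polymerization unlikely. Full cure argues against beads being small because only part of each drop gelled. Water loss into the oil could shrink them, but even complete drying of a 25 wt% drop leaves about 60% of its diameter, and similar drops should shrink similarly. That would hardly create a 60% CV.

The spread points more towards irregular breakup, and the feed contains a likely contributor. The initiator is 95% Brij 58, so you are adding about 0.095 wt% surfactant, roughly 0.85 mM and well above its critical micelle concentration. That can lower the interfacial tension enough for fast oil flow to draw out a jet or shed fine drops from the tip. Slowing the oil might restore dripping, but it would leave the surfactant, and possibly the fine drops, in place.

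Had the beads come out uniform and on target, that would have shown only that this nozzle and oil tolerate the Brij. Oversized, variable beads would have suggested coalescence during the 20 minutes in the tubing, which cannot by itself explain undersized ones. From your hypothetical result, you could conclude that curing is adequate and drop formation is probably at fault. Cured sizes alone would not prove Brij responsible, or show that the nozzle cannot reach your range.

I would first replace the initiator with a surfactant-free, water-soluble one suited to your lamp, such as LAP, keeping the flows unchanged. Watch the nozzle during that run. If it drips regularly, keep the new formulation and tune the oil flow to reach 30 to 55 µm. If it still jets, lower the oil flow until it drips.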